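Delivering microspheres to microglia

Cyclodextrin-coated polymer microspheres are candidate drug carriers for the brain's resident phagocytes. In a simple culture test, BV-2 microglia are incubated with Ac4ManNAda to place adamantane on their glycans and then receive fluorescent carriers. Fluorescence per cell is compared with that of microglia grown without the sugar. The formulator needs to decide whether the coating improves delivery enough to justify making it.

A labeled phagocyte may eat more of everything, in which case this comparison would flatter even a useless coating. RAW 264.7 macrophages respond to the sugar itself. After 48 hours at 400 µM, they carry more CD11b, and their CD86 and F-actin resemble those of cells stimulated with lipopolysaccharide (LPS). Whether microglia do likewise is not established, so proceed as follows.

1. Select an exposure by tracking label and proliferation side by side. Recheck any MTT loss with matched cell numbers and a death stain. Assay the stock for endotoxin.

2. Find out which part of the reagent the cells respond to, since this governs the interpretation. In cyclodextrin-free wells, give vehicle, complete label, amantadine or adamantanecarboxylic acid (up to 800 µM), ManNAc at five times the label dose, or Ac4ManNAc at the label dose. Use 100 ng/mL LPS for 24 hours as the reference. Stain all wells identically for CD11b, CD86 and CD206, and calculate treated-to-vehicle fluorescence ratios. Even a partial response to the soluble cages, with none to the control sugars, implicates the tag.

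3. Add cytometric phalloidin staining and a Griess assay, sampling early and late. Labeled RAW 264.7 cells become activated without a nitric oxide response, so a blank Griess result cannot show that the tag is inert. Withhold the name M1 until the whole profile supports it.

4. From a single labeled culture, measure uptake of coated spheres (C), bare spheres (P) and coated spheres preblocked with amantadine. Recognition is C − P. The blocked value should move well toward P, although reversible binding can leave a gap.

5. Measure bare-sphere uptake by unlabeled cells (U). Activation contributes P − U. See whether increasing amantadine pretreatment of the cells also increases uptake.

Judge the coating by C − P, because the gain P − U occurs without it.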